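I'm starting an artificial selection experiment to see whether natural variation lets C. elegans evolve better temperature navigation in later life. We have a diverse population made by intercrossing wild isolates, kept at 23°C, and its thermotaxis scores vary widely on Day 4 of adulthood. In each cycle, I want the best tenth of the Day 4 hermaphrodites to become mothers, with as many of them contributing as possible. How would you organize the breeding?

I would combine young males with a brief, early FUdR treatment. Your chosen mothers will be almost out of self-sperm. Supplying males is the obvious remedy, but aged hermaphrodites can produce more offspring if they also received the drug for one day as they entered adulthood.

The evidence is narrow and may not extend to wild backgrounds, so check your population first. Split it into pulsed and untreated groups, and give half of each group males on Day 4. Count viable progeny per hermaphrodite and, especially for your purpose, the fraction leaving any. Check that treatment doesn't shift thermotaxis scores.

If the pulse helps, start each cycle with synchronized eggs on drug-free plates. Apply 25 µM FUdR at 48 hours, confirming that the animals are around late L4 to young adult. Wash them onto seeded plates without FUdR at 72 hours. Select at 144 hours without azide, then add Day 1 males from the same population.

Treat your randomly selected control populations identically, since the drug and late breeding could impose selection of their own.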